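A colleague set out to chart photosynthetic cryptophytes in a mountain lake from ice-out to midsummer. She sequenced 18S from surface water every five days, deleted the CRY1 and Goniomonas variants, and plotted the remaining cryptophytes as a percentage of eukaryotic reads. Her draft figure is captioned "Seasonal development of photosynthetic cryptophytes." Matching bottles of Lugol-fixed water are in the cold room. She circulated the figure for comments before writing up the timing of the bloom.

**Review:** The caption claims more than these reads can show. Plastid-free cryptophytes can be numerous and seem to share genus assignments with phototrophs, so they would survive your deletions and could mimic an early bloom.

Please rebuild the figure from the bottles. Settle a measured volume, count only cryptophytes with chloroplasts, and plot cells per milliliter by date. Those counts are the photosynthetic curve, and the reads belong in a separate panel. The hidden cells' identity rests on limited, indirect evidence, so compare the panels for read peaks that lack pigmented cells.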